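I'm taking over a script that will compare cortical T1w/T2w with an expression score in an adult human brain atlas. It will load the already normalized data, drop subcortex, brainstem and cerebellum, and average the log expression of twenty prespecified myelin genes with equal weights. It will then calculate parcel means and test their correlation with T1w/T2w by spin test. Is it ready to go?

Discarding most of an organ's diversity early makes me hesitate. When a model has to discover spatial directions, the discarded tissue probably helps to reveal them. That is the argument for fitting expression-versus-coordinate partial least squares to the whole brain, which can improve its account of cortical myelination.

But those samples can only help if something is being learned from them. My genes and weights are fixed, and normalization is finished before the filter. Each cortical sample gets exactly the same score whether or not the cerebellum is in the table.

I'll run it as written, selecting cortex, averaging the twenty genes, and testing the parcel-level correlation.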